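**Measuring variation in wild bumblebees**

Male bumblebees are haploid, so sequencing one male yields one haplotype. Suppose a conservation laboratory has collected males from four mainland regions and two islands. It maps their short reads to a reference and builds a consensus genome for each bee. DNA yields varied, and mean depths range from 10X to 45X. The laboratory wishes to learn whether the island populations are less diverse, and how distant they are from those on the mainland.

The most consequential decision is which bees to compare. A lightly sequenced genome tends to understate its differences from others, probably because divergent reads are lost in mapping and uncertain calls lean toward the reference. This can happen with very few missing bases, and it could make an island appear impoverished.

Restricting the alignment to positions called in nearly every bee is a misleading remedy. Calls fail most readily where sequence varies, and each additional bee is another opportunity for failure. The depth trend may fade, but largely because the surviving sequence is conserved and resembles the reference. A sounder analysis has three stages.

First, measure the effect. Within each bee, remove reads of mapping quality below 20 and mask calls of quality below about 30, apparent heterozygotes, the 5 bp around indels, and long segments shared with kin. Define pairwise distance as

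d = differing sites / all sites called in both bees.

Graph each bee's distance to the reference, and its average distance to a fixed panel, against its depth. The panel should be roughly equally related to all six populations.

Second, select genomes. Take the start of the plateau as the minimum depth. No universal threshold has been established, so it must be read from the graph. Using bees above it, and accepting their scattered gaps, average d within populations for π and between them for Dxy, chromosome by chromosome. An island lacking two such bees receives only a ratio: its π over that of comparably shallow bees from one well-sampled region, across the same sequence.

Third, check the result. Redraw the graph, and if the residual effect approaches the population contrasts, rescale by f(standard depth)/f(observed depth), where f is the fitted curve. Recalculate without any introgressed tracts or inverted chromosomes. Test any proposed site filter at increasing stringency, distrusting it if the polymorphic fraction, π or reference distance declines. Even then, comparisons are more secure than absolute values.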